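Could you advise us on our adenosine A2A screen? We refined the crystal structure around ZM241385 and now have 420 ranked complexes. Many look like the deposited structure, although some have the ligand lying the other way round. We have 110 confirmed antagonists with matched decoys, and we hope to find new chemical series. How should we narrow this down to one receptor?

A pocket's screening ability cannot be read reliably from its ligand's pose. Your reversed complexes may accommodate other series, while the familiar-looking ones may do worse than the deposited structure.

Take your top 25 regardless of orientation or missing hydrogen bonds. Encode their per-residue interactions as bits and cluster at a Jaccard distance of about 0.6. From every cluster, however tiny, select the highest-ranked complex. Dock your antagonists and decoys into these and the crystal, then choose by early enrichment across series. This approach has had little validation, so save some antagonists to retest your pick.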